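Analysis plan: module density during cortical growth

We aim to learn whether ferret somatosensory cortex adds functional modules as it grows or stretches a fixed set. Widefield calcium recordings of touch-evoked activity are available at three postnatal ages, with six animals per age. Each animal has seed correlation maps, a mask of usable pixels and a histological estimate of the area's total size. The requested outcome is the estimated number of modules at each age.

Module number scales as A/Λ² for cortical area A and spacing Λ, assuming unchanged packing. Everything therefore depends on Λ being real. Wavelet fits to featureless maps can return a wavelength set by the mask. Similar masks would then yield constant spacing, and a growing cortex would falsely appear to add modules.

Before calculating any count, we will pass a uniform correlation map through every animal's mask and the same Morlet fit used for its data. If processing includes mean subtraction, a smooth nonperiodic decay with matched noise will replace the uniform map. At each age, a paired test will compare measured with null wavelengths, and we will tabulate both with the confidence interval of their difference.

An age will enter the count analysis only if it departs from its null and its broadly filtered maps contain repeating patches. For any failing age, we will apply its masks to clearly modular maps to check that the field was adequate. Its evoked module count will be recorded as undetermined, never as zero, because true spacing could coincide with the null.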